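**Predicting a response to depletion**

Outputs often level off while the activity behind them is still rising, so a retreat from high activity initially changes little.

In immunodeficient mice, a Borrelia mutant with a serious colonisation defect can reach the same burden as its parent, probably because both approach a ceiling. The difference appears when the animals receive a smaller dose.

In yeast, a splicing mutant can make much less of a reporter enzyme and still grow, because growth demands little enzyme. A weaker reporter separates it from normal cells. Both outcomes hide a deficit until supply becomes limiting.

*Worked case*

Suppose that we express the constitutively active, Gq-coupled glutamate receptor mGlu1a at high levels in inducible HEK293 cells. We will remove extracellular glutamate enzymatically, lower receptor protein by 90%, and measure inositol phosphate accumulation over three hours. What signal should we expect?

High expression resembles the large inoculum or efficient reporter, and accumulation resembles burden or growth. Well over 10% may remain, tempting us to attribute it to another receptor.

US28 provides the precedent. Without ligand, it retains about half its signal after a tenfold reduction and can signal strongly when undetectable by blot, probably through downstream saturation. Whether mGlu1a has a similar reserve must be measured. Titrate expression widely, quantify protein against a lysate dilution series, and plot signal above receptor-negative background against it. Interpolate at 10% protein, and include a coupling-defective receptor, which should give only background.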